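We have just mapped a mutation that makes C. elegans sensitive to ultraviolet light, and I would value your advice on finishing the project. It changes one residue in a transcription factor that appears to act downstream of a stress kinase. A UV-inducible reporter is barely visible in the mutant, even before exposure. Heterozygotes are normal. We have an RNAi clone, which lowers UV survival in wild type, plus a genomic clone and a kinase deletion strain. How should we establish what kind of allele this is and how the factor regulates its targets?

The natural first move is to inject the genomic clone, see rescue and declare a defective activator. Rescue helps confirm the gene, but it cannot classify the allele. A factor that needs a signal to change from repressor to activator can jam in the repressing form, yet be masked by wild-type protein. Your RNAi result fits either explanation, since worms without the factor would also fail to induce protection.

Here is the order I would follow.

1. Use your RNAi clone on the mutant. This is the quickest test and the one most likely to change your conclusion. Include wild type, give both strains empty-vector controls, and confirm depletion. Assess fluorescence and UV survival separately. Brighter mutants mean that the altered protein actively suppresses the reporter. Continued UV sensitivity would not contradict this, as survival should only approach that of a null.

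2. Isolate two independent nulls. Gene editing will do. If RNAi restores fluorescence, you can also mutagenize the mutant, pick glowing descendants and sequence the gene for premature stops.

3. Writing m for your allele, examine wild type, m/+, null/+, m/m, m/null and null/null together. If m/m and m/null both fare worse than null/null, the protein has a harmful activity. If m is equal or milder throughout, and verified knockdown does not revert it, call it loss of function.

4. Run qPCR on several native targets in irradiated and untreated nulls and wild type. Failure to induce demonstrates a positive role. An ordinary baseline leaves repression possible, because resting signaling may be enough to lift it.

5. Cross a null into your kinase deletion. Recovery of low basal expression indicates repression without signaling and, together with failed induction, supports a switch. Expect the double to match the factor null, with any shortfall suggesting other kinase outputs. Use your genomic clone to check that restoring the factor lowers expression again.

The precedent for this kind of allele is narrow, so I cannot tell you the odds. Leave the class and regulatory direction unstated until these tests are in.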